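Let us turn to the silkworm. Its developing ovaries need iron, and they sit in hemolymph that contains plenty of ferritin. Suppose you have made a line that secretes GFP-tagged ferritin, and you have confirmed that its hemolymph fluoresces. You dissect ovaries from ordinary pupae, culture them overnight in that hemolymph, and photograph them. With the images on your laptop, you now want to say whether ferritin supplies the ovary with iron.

Dark ovaries would settle nothing. Divide tags per cage by iron atoms per cage, and you get roughly a thousandth of tagged transferrin's label per atom. The tag might also hinder entry. So make the ovaries need iron. Deplete them with a chelator, wash it out, check that endocytosis still works, and offer untagged, loaded ferritin without transferrin. Measure recovery of an iron-dependent enzyme such as aconitase, first validating that readout in this tissue. Recovery beyond that with medium, empty ferritin, or equal free iron indirectly supports ferritin as a source.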